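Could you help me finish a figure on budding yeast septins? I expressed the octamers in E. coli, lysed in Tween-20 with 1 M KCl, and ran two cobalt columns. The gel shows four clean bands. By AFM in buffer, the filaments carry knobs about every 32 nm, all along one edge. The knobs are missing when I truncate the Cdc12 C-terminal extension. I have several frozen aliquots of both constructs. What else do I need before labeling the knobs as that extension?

Labeling them now could present bacterial lipid as a protein domain. Septins can apparently keep E. coli lipid through a purification like yours, because salt does not break hydrophobic contacts, and a protein gel would not reveal it. Lipid held by the extension would repeat every 32 nm and disappear with the truncation, just as the extension would. The evidence for this carryover comes only from imaging and deletions, so the chemistry in steps 2 and 3 matters most.

1. Scan both constructs repeatedly without added lipid. Watch for knobs that fuse or spread into patches 4–5 nm thick. Allowing for tip broadening, compare their volume with about 1.2 nm³ per kDa of the extensions at each site.
2. Extract an aliquot of each construct, plus a buffer blank, with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by thin-layer chromatography or mass spectrometry. Check for Tween too, since it could also cluster.
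3. Assay phosphorus in the washed organic phase, because bound nucleotide inflates total phosphate. Establish recovery with a lipid spike and the detection limit with standards. Calculate r, the moles of phospholipid per mole of octamer.
4. If you find lipid, wash a fresh preparation with CHAPS on the resin, before any tag cleavage. Dialyze out the detergent, remeasure r and confirm that the octamers are intact. This cleanup needs validating for your protein.
5. Image again. Knobs that vanish from intact protein and return when you add lipid strongly support a lipid assignment.
6. Before any binding comparison, get r low and similar in both constructs, and check whether stripping shifts the apparent affinity.

If sensitive assays are negative and the knobs have a fixed, domain-sized volume, your label is reasonable. If they fuse and you have no chemistry yet, write "putative co-purified lipid clusters."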